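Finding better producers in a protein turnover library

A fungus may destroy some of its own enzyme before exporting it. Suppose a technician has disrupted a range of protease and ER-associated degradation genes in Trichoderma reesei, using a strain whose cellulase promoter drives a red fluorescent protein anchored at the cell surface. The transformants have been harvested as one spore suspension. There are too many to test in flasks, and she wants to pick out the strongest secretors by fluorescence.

Degradation probably limits output only under heavy secretion, so overnight germlings can hide improved clones. Grow the spores on glucose for a day, induce with cellulose for about three days, and release protoplasts with wall-digesting enzymes in osmotically stabilized buffer. Despite the surface anchor, enough fluorescence remains for sorting. Collect cells that outshine an identically treated parent into medium containing 1 M sorbitol, allowing for two-thirds to die. Evidence for the timing explanation is thin, and brightness does not prove export, so compare harvest times and confirm enzyme activity in culture supernatants.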